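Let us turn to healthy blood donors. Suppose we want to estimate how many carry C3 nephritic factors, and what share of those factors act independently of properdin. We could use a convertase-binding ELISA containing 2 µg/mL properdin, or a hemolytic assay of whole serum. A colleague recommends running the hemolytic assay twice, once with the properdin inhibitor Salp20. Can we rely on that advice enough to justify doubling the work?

We can, because the paired assay measures the distinction directly. Whole serum alone misses properdin-inhibited activity, which healthy people can carry. The ELISA mislabels most inhibited patient sera as independent, since that much properdin only partly suppresses binding. Titrating properdin gives a useful hint, without a firm dividing line. Set each hemolytic cutoff at the healthy mean plus three standard deviations, excluding outliers from that calculation while keeping them in the survey. We will count donors positive in either condition, confirm an antibody cause with purified immunoglobulin, and reserve "independent" for sera positive in both.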